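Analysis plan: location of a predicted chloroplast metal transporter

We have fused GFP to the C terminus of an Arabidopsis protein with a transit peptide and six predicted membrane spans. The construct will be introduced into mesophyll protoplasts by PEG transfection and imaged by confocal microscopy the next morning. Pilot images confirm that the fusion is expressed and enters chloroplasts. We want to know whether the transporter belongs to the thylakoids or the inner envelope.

The obvious first choice is to leave the cells in darkness overnight and compare GFP with chlorophyll. That could give the wrong compartment. Import continues in darkness, but thylakoid delivery can stall, leaving even a very hydrophobic protein in the stroma. Our central comparison will therefore be between lit and dark cells from one transfection.

1. We will grow donor plants on a reversed cycle of 12 hours light and 12 hours dark. The overnight incubation will then fall during their day, which gives more healthy protoplasts.
2. We will co-transfect the fusion with an inner envelope marker, since poor overlap with chlorophyll cannot separate envelope from stroma. A parallel sample will receive a soluble stromal marker.
3. After washing, we will divide each sample between two plates in W5 solution. Both will spend 12 hours at 22 °C, one lit and one dark. No best intensity is known, so we will use the plants' growth light.
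4. We will image about 16 cells per condition, spectrally unmix GFP from chlorophyll where possible, and calculate the Pearson correlation of GFP with both chlorophyll and the envelope marker.
5. As rough guides, we will read a chlorophyll correlation near 0.7 as thylakoid and one near zero as stromal. Weak correlation with chlorophyll together with about 0.8 or more with the envelope marker will indicate envelope.

If the fusion shifts onto chlorophyll in light while the stromal marker stays distinct, we will assign its destination from the lit cells. If the plates agree, either condition will serve for later work. Evidence for the light requirement is limited to one overexpressed protein and its truncations, so the paired plates must decide whether it applies to our transporter. We will report overlap as association and reserve any claim of membrane insertion for biochemical tests.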